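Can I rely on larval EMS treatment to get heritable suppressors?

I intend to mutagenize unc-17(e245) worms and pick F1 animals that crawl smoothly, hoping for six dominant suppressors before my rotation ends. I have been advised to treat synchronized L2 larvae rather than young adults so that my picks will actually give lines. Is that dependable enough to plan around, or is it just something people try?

Yes, you can plan around it. In this selection, candidates from parents treated anywhere from L1 to L3 nearly always transmit suppression. Treat young adults and most of your fertile picks will give no suppressed offspring, however well they move themselves.

To get your L2s, bleach gravid worms, let the embryos hatch in M9 overnight, and put the arrested L1s on food until they have molted once. Then give them 4 hours in 0.05 M EMS. If you overshoot to L4, the batch is still usable. Most candidates from that stage transmit too, and there is only thin evidence of a modest loss.

Since you want six separate mutations, spread the washed parents over plenty of plates. Mutant siblings are common, so several good movers on one plate earn you only one independent line.

Move every pick to its own plate and look at the F2. Usually about three-quarters will be suppressed, and occasionally all will be, because the F1 was already homozygous. Throw out the rare pick with no suppressed progeny, and collect until you have confirmed lines from six different parental plates.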